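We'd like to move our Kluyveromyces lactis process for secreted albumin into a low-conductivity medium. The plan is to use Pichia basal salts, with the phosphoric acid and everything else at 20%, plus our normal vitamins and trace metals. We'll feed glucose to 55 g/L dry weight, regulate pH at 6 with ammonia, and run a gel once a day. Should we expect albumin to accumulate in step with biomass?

You are cutting ingredients for the convenience of a later step, while expecting the same work from the cells. Such economies can remove something that supports production, so that capacity reads lower than it really is. People tracing lipid synthesis in fibroblasts meet this when they lower glucose to favour a galactose label. They reportedly get less labelling, probably because synthesis relied on that glucose.

What your cells may be relying on is the ammonium that enters as the acid is neutralized. You'll begin with around 70 mM, against 350 at full strength, and holding the pH doesn't ensure that it is replaced. Albumin might therefore lag, or even rise and then disappear. Pichia in this medium can lose its entire product to abrupt proteolysis, though the link to nitrogen starvation is unproven. I can't assume that your yeast does likewise, but daily gels could make such a loss look like weak synthesis.

I would borrow the Pichia remedy along with the medium: whenever the salts are cut to a fifth, put in about 5 g/L ammonium chloride before the ammonia, and allow for roughly 12 mS/cm more initial conductivity. Pilot it with and without, sampling every few hours for ammonium and reducing gels. Keep the supplement unless albumin stays equally abundant and intact without it.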